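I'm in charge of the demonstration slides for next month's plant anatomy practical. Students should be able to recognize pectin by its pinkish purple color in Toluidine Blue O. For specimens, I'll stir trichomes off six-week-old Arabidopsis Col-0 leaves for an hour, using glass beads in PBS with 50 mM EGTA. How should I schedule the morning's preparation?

Above all, I must allow about an hour in the dye. Going by appearance alone, five minutes colors most vortexed trichomes but leaves most stirred ones washed out, whereas an hour turns both pinkish purple. With a quick dip, my students could wrongly decide that the EGTA had stripped the walls. I'll also stain a separate portion with Ruthenium Red, which reddens trichomes however they were released, so they can check for pectin before interpreting any pale specimen. The schedule gets one hour for stirring and another for staining.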